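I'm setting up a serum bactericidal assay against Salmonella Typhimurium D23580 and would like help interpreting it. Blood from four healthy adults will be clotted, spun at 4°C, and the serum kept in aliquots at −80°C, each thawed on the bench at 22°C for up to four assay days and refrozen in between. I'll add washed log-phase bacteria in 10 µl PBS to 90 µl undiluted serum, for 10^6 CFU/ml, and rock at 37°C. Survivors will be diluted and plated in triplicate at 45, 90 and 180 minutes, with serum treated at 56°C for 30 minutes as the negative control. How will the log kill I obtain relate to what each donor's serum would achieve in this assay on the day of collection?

Your killing depends on antibody and complement making it from the blood to the bacterial surface. Clotting consumes a little complement, but your day-of-collection serum would undergo that too. Spinning cold leaves both in the supernatant in healthy donors, and storage at −80°C preserves them well.

The step that deserves most thought is repeated thawing. Antibody tolerates it, but some complement can denature or turn over while the tube is warm. Your last assay would use serum thawed four times, with perhaps a few hours at room temperature in total. I would expect a modest loss of activity, roughly 10 to 20% at most with prompt handling. At 90% serum and 10^6 bacteria per ml, complement is in considerable excess, and you would probably need to lose half or more to change the kill substantially. A small loss would show first as slightly slower killing at 45 minutes. Proteins also concentrate unevenly during freezing, so thaw completely and mix gently before taking your 90 µl.

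At the other end, antibody could clump live bacteria so that several give one colony, or complement could keep acting after sampling. Prompt dilution effectively stops further complement deposition, and your heated control retains agglutinating antibody, so it should reveal appreciable clumping. Both effects would also occur with fresh serum, so neither should bias this comparison.

Your log kill should therefore closely match what each donor's serum would have achieved on the day of collection, within ordinary assay variation of roughly a few tenths of a log, including on the fourth thaw. For typical healthy adults, I would roughly expect one to three logs of killing by 180 minutes, with growth in the heated control. Move aliquots to ice once thawed and refreeze them promptly, and you should need no correction for storage.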